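Success at detecting one variety of something is no guarantee for the next. The lectin IB4 readily stains rounded microglia in mixed rat brain cultures, yet branched forms of the same immune cells can be almost invisible, so counts fall short.

Oligothiophene dyes have a similar limit. They show the amyloid plaques of one hereditary prion variant, but may leave another's plaque cores unlit, possibly owing to a different filament fold. Either stain can turn difference into apparent absence.

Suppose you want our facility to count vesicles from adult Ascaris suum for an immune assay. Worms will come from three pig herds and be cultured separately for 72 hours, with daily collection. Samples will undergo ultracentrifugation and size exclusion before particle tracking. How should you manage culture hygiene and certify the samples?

Certification invites the same leap from detectable varieties to all varieties. Plates and endotoxin kits are your stains, and ordinary gut bacteria your brightly labelled cells. Mycoplasma are the ones left dark. They can remain through both purification steps, and our instrument would count them as particles, overstating your vesicle dose. Changing the test alone won't remove them.

Penicillin, streptomycin and amphotericin B do not reliably control mycoplasma, so use ciprofloxacin alongside them. Add 10 µg/mL to saline at 37 °C for four 15-minute and three one-hour washes, then keep 5 µg/mL in the medium throughout. For each daily harvest, obtain a blank plate and a negative mycoplasma PCR or luminescence result before pooling.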